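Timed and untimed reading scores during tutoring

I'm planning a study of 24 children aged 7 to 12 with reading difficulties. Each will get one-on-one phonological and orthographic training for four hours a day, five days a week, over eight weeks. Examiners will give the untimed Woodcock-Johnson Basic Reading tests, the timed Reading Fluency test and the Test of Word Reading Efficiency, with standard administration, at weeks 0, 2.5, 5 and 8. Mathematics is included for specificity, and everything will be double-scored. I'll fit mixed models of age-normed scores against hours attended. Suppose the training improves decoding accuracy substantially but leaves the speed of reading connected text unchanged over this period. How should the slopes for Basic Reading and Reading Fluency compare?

The comparison depends on how each skill becomes a score. Basic Reading counts words and pseudowords read correctly without a time limit, so better decoding passes almost directly into it. In Reading Fluency, the child silently reads simple sentences for three minutes and marks them true or false, with errors counting against the total.

Accuracy can therefore enter the fluency score even at constant speed. A child who attempts 30 sentences and goes from three errors to one gains four raw points. However, the sentences use easy vocabulary, and most children lose far more credit through items never reached than through items answered wrongly. Matching a substantial Basic Reading gain would require frequent baseline errors across the group. That is plausible for a few of the youngest or weakest readers, but less so across ages 7 to 12. Recording attempts and errors separately will show its size.

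Repeated testing could add a little more, because familiar sentences and a familiar response format save time. Since hours attended rise with the number of sittings, the model would assign that gain to tutoring, and an untimed mathematics test would not expose it. Alternate forms should keep it to roughly a few standard points or less. Age norming pushes slightly the other way, as an unchanged raw score loses roughly a point or two over eight weeks.

Basic Reading should thus have a clearly positive slope, and Reading Fluency a much shallower one, near flat or slightly positive. The Test of Word Reading Efficiency may fall between them, because it rewards accurate decoding of increasingly hard items under time pressure. The slope difference should be tested directly as a measure by hours interaction, and a small fluency gain should not by itself be read as faster reading.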